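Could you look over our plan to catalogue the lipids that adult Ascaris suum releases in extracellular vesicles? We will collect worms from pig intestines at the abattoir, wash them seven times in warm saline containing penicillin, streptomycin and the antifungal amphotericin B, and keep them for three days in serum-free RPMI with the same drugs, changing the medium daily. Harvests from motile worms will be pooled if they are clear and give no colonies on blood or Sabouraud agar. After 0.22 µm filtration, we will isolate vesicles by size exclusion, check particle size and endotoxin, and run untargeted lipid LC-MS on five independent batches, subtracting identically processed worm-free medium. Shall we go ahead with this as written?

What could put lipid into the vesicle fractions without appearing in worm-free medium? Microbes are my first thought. These worms come from a pig's intestine, and washing cannot empty their own guts, so I should ask whether any organism could pass every safeguard. Penicillin needs a cell wall, the endotoxin assay needs lipopolysaccharide, and the filter works best on rigid cells. Mycoplasmas, which are common in pigs, have none of those features. They often tolerate streptomycin, are not controlled by an antifungal, rarely cloud medium and generally go unseen on routine agar. Being about the size of large vesicles, they would also elute with them.

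Serum-free RPMI alone would support them poorly, but a living worm could feed and shed them. Their membrane lipids would then be absent from the blank and be catalogued as vesicle lipids, potentially in all five batches. I cannot say how heavily these worms are colonised, and the present checks would not reveal it. By comparison, the washes, motility criterion and blank reasonably cover loose pig material, dying tissue and medium components.

I would not go ahead as written. I would add ciprofloxacin, which targets DNA replication and needs no wall, at about 10 µg/mL in the washes and 5 µg/mL in every day's medium, including the blanks. I would also test each unfiltered daily harvest by mycoplasma PCR, pooling only those that pass both this and the plates.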